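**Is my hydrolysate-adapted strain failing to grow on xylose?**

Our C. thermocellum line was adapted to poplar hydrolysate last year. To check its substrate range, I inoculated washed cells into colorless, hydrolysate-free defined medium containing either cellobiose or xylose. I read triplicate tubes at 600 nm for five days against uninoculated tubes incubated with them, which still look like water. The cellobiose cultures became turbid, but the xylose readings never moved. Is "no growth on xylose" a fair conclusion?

Yes, it is fair for the five days you observed.

Flat OD readings become ambiguous when this organism is grown in colored hydrolysate. It can lighten the liquid, and the lost absorbance can mask new cells unless you blank against the culture's own supernatant. Your strain has a history in hydrolysate, but these tubes contain none, and the medium has no color to lose. Your ordinary blank is appropriate.

For each tube, subtract the initial blanked OD from each later value, and then compare the mean change with the variation among the triplicates. If the xylose cultures never rise beyond that variation, score them negative. Growth on cellobiose shows that the inoculum was viable and that the base medium and incubation conditions were suitable. The outcome is also expected, since C. thermocellum does not normally grow on xylose.

Plot both sets of curves, give the sugar concentrations, and write "no detectable growth on xylose within five days under conditions that supported growth on cellobiose."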